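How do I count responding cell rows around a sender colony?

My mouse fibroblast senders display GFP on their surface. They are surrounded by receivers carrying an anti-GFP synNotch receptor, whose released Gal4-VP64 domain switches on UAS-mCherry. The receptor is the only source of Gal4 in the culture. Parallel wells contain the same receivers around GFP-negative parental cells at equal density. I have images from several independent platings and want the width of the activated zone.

**Best answer**

The natural first move is to subtract the parental-well profile and see how far out mCherry remains elevated. In your system, that is the right analysis.

It becomes unreliable with readouts such as tissue polarity, which a transgene can disturb without engaging its binding partner. There you would express the ligand in a partner-null background, give that background its own baseline, and count only the excess response.

Your reporter depends on Gal4 released from the receptor itself. Surface GFP has no separate route to activate it, and receptor-free cells would show only basal promoter leak with either sender. Your parental wells already capture that leak, together with ligand-independent receptor cleavage.

Bin receivers by the number of cells separating them from the colony edge. Within each plating, subtract the parental mean from the GFP-sender mean for every bin. Calculate confidence intervals across platings, and report the last consecutive bin above zero. State the time since plating as well, because cells can divide or move after contact, so a broad red zone need not imply relay.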